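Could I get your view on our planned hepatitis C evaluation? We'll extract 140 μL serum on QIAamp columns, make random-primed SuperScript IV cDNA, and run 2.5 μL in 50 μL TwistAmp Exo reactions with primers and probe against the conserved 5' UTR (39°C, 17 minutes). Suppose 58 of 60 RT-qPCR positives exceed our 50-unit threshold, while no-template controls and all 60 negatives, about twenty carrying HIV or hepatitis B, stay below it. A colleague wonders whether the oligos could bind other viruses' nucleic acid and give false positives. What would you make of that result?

The signal in an Exo reaction appears when exonuclease III cuts the probe's abasic site, separating fluorophore from quencher, and that happens efficiently only when the probe is paired in a duplex. For another virus to cross your threshold, it would need to support amplification from two suitably placed primer sites and also carry a probe-like sequence between them. Stray binding of one oligo would not do it.

Your colleague's concern is reasonable, because RPA tolerates mismatches and random priming copies whatever RNA is in the extract. But HIV and hepatitis B have no counterpart to the HCV 5' UTR, and you have tested them directly. If they, or human nucleic acid, were generating the signal, some of those twenty or so infected negatives, or the other forty, should have lit up. None did. To explain 58 positives, an interfering template would have to be present in nearly every HCV patient and absent from every control. Human pegivirus is a more relevant relative and does co-occur with HCV, but its 5' UTR is quite divergent and it infects only a minority of these patients.

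Primer-probe artefacts or amplicon carryover could also give fluorescence without HCV, but they would be expected to appear in negative sera and no-template controls too. As for hidden signal, only a small fraction of the original serum reaches each reaction, so low viral load is the likeliest reason for the two misses. Their Ct values and genotypes would help distinguish that from mismatches.

I would take the result as real, specific detection of HCV, with sensitivity of about 97% (95% interval roughly 88 to 100%) and observed specificity of 100% (roughly 94 to 100%). You can report no cross-reactivity in the HIV and hepatitis B samples tested, giving their numbers, and go ahead as planned.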